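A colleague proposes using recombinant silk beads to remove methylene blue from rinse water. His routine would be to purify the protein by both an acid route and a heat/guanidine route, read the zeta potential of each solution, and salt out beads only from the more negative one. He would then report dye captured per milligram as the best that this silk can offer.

The weak point is eliminating a stock before any beads exist. Assembly can reverse which preparation is more negative. In one batch of MS2(9x), the acid-purified protein is less negative in solution, while its spheres are about twice as negative and bind substantially more doxorubicin. That does not establish a winner for methylene blue, but it is good reason to carry both stocks forward.

He should mix each stock at 10 mg/ml with ten volumes of 2 M potassium phosphate at pH 8, allow 2 hours at room temperature, and dialyze overnight in water. Equal bead masses should then sit overnight in identical dye solutions. Capture is the decrease in dissolved dye concentration multiplied by liquid volume and divided by bead mass. For a useful charge reading, he can dialyze separate beads against 10 mM NaCl.

He should also check the stocks by A260/A280, since an acid route without DNase may leave nucleic acid that binds cationic dye. The plan should go ahead with the route chosen by dye capture on clean, finished beads.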